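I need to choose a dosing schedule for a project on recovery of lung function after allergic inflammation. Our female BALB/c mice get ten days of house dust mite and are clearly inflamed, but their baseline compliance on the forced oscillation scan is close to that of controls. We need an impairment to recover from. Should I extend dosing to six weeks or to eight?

Your present schedule may already be enough. After either short or prolonged exposure, oscillometry shows only about a 3% loss, while full-range compliance falls by roughly 35%.

Check a few mice per group within three days of dosing. Under deep anesthesia, degas the lungs (five minutes of pure oxygen, then five occluded), inflate slowly to 40 cmH₂O, and measure ΔV/ΔP around 3–7 cmH₂O on the way down. If the deficit appears, keep the ten-day schedule and this endpoint. It is terminal, so each recovery time needs separate mice.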